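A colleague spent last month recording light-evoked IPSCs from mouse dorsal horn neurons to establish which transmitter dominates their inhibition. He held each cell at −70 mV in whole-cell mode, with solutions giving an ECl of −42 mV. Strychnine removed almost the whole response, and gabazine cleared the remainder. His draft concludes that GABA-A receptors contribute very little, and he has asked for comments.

Such traces arise either when GABA conductance is small or when the cell sits near the GABA reversal. Dialysis does not exclude the latter: GABA-A and glycine reversals can differ by 10–15 mV and fall up to about 30 mV below calculated ECl. Results vary across labs, so he should locate both himself.

In each cell, he should record current-voltage curves before and after strychnine, subtract at matched corrected voltages for glycine, and compare the components' slopes at −60 mV. His present data establish only a current fraction at −70 mV.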